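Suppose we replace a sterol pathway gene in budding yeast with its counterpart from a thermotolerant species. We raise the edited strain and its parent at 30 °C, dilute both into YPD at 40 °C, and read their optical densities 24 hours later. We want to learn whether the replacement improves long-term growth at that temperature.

Each cell starts with material made at 30 °C. Every division halves its share, leaving 1/2^n after n doublings. This inheritance may explain why a benefit can stay invisible for a day or two, although that mechanism is untested.

One flask allows only n = log2(final OD/starting OD) doublings, so further dilution requires fresh medium. Therefore, restart both strains at OD600 0.1 every 24 hours at 40 °C, transferring 0.1 × final volume / measured OD600. Continue for about seven passages, and compare 24-hour densities once your plots show that both have levelled off.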